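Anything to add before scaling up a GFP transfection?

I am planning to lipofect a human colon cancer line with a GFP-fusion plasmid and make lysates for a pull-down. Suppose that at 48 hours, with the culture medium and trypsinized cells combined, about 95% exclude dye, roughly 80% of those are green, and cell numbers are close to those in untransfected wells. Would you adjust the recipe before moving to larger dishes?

With those numbers, I would keep the recipe. The thing to watch for in cancer lines is that plasmid lipofection can kill over half of a sensitive culture, largely by caspase-dependent apoptosis, while the cells still attached look fine. When that happens, adding 100 µM Q-VD-OPh 20 minutes before the complexes and leaving it for 48 hours improves survival.

Your count includes the medium, though, so floating cells are already accounted for. Nearly everything would be alive, and most cells would be expressing. Multiplying 0.95 by 0.80 means that about three quarters of all the cells you collect would be useful. A caspase inhibitor would have very little death to prevent.

Multiply that fraction by your total count to get the yield per well, and use it to estimate how much culture area the pull-down needs. Keep the seeding density the same, and increase DNA, lipid and medium in proportion to that area. Go ahead and scale up your ordinary lipofection with no inhibitor.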